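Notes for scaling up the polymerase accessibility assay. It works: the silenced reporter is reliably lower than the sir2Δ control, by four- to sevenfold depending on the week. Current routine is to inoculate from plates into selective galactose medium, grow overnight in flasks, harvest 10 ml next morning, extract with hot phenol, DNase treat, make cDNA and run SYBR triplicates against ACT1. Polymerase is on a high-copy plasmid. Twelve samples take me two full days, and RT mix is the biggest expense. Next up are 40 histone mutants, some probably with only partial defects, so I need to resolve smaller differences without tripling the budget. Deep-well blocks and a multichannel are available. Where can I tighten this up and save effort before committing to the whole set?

I'd drop the overnight in galactose first, because it's probably compressing your range. Silenced chromatin can block T7 polymerase strongly at first but leak with prolonged exposure, possibly through brief openings that add up over generations. A short induction could widen your window tenfold or more, leaving room to resolve partial defects. Variable exposure and plasmid copy number probably explain the weekly swing too.

Keep strains off galactose, including on plates. Grow precultures in selective 2% raffinose, dilute so that they reach an OD600 of about 0.4 to 0.6, then add 2% galactose for a fixed time. Plan on two hours, but the timing and gain may differ with your locus and construct, so pilot 0, 0.5, 1, 2 and 4 hours beside your overnight routine. Pick a time when sir2Δ is strong and the silenced reporter is still near baseline. Use 2 to 3 ml in 24-well blocks, which aerate better than 96-well ones.

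If scatter persists, integrate the polymerase in single copy in a parent strain, or use a CEN plasmid if that means 40 constructions. Then recheck signal and timing.

ACT1 corrects for RNA input but not polymerase dose, so measure the polymerase mRNA too. Better still, normalise to a second, distinguishable reporter at an open locus, which stops a GAL induction defect from masquerading as altered silencing.

For effort, freeze pellets in the blocks and extract in batches using zymolyase followed by magnetic beads or a 96-well silica plate, with DNase included. Check it against hot phenol on split samples. For cost, cut RT reactions to 5 µl with 100 to 250 ng RNA, and run 10 µl qPCRs in duplicate. Use random or gene-specific primers, since phage polymerase transcripts may lack poly(A). Keep no-RT checks on the lowest-signal samples in each batch, where leftover DNA matters most. The silenced signal will now be lower, so find your detection limit by diluting sir2Δ RNA.

Spend the savings on three independent cultures per mutant, grown on different days, with matched wild-type histone and sir2Δ controls in every block. That's about 140 samples, which at a quarter of a standard 20 µl RT uses the mix of 35. Analyse ΔΔCt within each block.

Before committing, run six cultures of each control, plus a partial defect such as low-dose nicotinamide, on two days. Include sir2Δ without polymerase to measure background transcription. A standard deviation near 0.3 cycles lets triplicates pick up roughly twofold changes. Retest borderline mutants with six cultures.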